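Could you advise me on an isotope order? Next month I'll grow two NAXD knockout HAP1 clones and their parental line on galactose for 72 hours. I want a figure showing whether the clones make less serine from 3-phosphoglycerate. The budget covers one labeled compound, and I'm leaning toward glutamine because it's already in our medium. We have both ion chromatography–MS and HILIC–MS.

Buy [U-¹³C₆]glucose. Keep growing the cells on galactose, then spike the tracer into their existing medium for 10 or 30 minutes, piloting the dose. Although growth on glucose masks the knockout's block, this pulse reveals it. It labels 3-phosphoglycerate well and similarly in both genotypes, while the knockout labels phosphoserine and serine less. Glutamine detects the block too, but even a day of it puts only limited label into the precursor. Correct for natural abundance, and plot M+3 over the sum of M+0 through M+3 for all three metabolites.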